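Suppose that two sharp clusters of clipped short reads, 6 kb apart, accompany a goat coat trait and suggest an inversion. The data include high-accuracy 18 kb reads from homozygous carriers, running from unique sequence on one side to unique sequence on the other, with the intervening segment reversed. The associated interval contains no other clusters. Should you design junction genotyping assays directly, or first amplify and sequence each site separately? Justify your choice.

Base errors might seem a threat to primer design, but a consensus of high-accuracy reads is ample for that.

The more substantial issue is whether partial alignments reveal where reads originate. Fragments of sequence missing from a reference can lodge on a matching repeat elsewhere, producing trait-linked clipping in undisturbed DNA. An assay designed on that evidence could target a junction that doesn't exist.

For this to mislead, the reads must be too short to tie the disputed sequence to a unique location. Here, single molecules cross both sites and are anchored at each end. They display the inversion directly, and there is no distant cluster left to explain. Separate amplification would only reread the same junctions.

Design the assays directly from the long-read consensus, with one product for an inversion junction and one for the reference arrangement, and genotype the herd.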